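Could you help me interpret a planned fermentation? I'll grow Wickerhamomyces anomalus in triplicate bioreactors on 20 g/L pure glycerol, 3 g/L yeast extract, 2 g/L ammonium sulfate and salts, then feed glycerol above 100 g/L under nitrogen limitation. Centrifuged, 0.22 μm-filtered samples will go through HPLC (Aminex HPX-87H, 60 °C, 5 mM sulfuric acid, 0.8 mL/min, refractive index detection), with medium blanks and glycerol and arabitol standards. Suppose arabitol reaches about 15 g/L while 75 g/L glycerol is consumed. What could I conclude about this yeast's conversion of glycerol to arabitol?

The interpretation rests on the identity of the peak and the source of its carbon. Refractive index detection responds to almost any solute, and other polyols elute near arabitol on this column. Medium blanks would not reveal a co-eluting compound made by the yeast. However, changing the conclusion would require several grams per litre of such a compound. Glycerol elutes well after arabitol, and mannitol and erythritol should normally appear as separate peaks or shoulders. Ribitol and xylitol are harder to distinguish, but arabitol is a characteristic polyol of W. anomalus under osmotic stress, and there is little reason to expect either to dominate on glycerol. A symmetrical peak matching the standard is therefore reasonably assigned to arabitol, with any hidden contribution probably minor.

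Yeast extract is an alternative carbon source, but 3 g/L could not supply 15 g/L of product even if completely converted. Most of the arabitol carbon must come from glycerol.

The result would show that this strain converts glycerol to arabitol under these high-glycerol, nitrogen-limited conditions, with a yield of about 0.20 g per gram consumed. That corresponds to 0.12 mol/mol, or about 20% of the consumed glycerol carbon, provided both figures account for feed volume and sampling. The remainder presumably goes to biomass, carbon dioxide and other metabolites. This is substantial conversion, although the run would not establish the maximum yield or separate the effects of osmotic stress and nitrogen limitation.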